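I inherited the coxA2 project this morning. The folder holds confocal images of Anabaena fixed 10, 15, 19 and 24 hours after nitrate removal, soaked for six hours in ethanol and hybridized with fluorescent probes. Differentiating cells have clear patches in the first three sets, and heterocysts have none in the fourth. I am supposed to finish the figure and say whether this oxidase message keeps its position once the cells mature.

I can't call this a shutdown yet. The series ends just when a fresh envelope may block probes, and mature heterocysts can become stainable again by two days. I'll repeat it through 48 hours, adding 32 and 40 because the onset of recovery is unknown.

If patches return, I mustn't dismiss those cells as new proheterocysts. I'll identify mature cells by thick envelopes and weak pigment, then count the fraction labeled, since positives might be an aging subset. The envelope explanation is only inferred, so 24 hours also gets a ribosomal RNA probe and RT-qPCR.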